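Read hastily, a dip in a mutant-minus-normal spectrum says that a photosynthetic complex has lost a built-in pigment. But the normal sample may just carry more loose pigment on its surface. Whenever a measurement lumps a structure together with what lies against it, we overestimate what belongs inside.

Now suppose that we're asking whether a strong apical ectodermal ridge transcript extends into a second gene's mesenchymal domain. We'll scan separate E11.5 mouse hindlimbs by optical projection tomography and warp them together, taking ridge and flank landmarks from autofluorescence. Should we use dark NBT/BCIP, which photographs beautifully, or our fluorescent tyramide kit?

Once more, we need to tell "on" from "in". Think of the mesenchyme as the complex, and ridge signal as its surface pigment. Dark stain blocks autofluorescence, so the ridge vanishes from the anatomy. You might say that we'd set our landmarks beneath it, drive its signal outward and get a gap. What actually happens is inward spread and false overlap, probably from bad landmarks together with limited resolution.

So choose tyramide, with a peroxidase-linked antibody, and leave out glutaraldehyde to keep the background down. That can reduce the overlap, but no warped map reliably distinguishes these touching layers. Before you say that the transcript extends into mesenchyme, cut sections and find it there.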